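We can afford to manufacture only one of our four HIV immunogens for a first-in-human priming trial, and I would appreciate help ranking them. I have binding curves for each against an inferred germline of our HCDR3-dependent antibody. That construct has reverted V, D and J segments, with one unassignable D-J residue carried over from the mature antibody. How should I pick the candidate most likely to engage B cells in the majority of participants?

Ranking by affinity is the natural first step, but that retained residue may inflate your affinities, and participants will have their own junctions. Settle it before choosing. Search deep repertoires from several unexposed people for the same D-J junction, preserving spacing and allowing anything at that site. Count clonotypes once per donor and install the commonest residue, even if it is neither mature nor D-encoded and weakens binding. If the construct changes, remeasure all four candidates. The typical size of this bias is unknown, so test your leader against diverse natural junctions before manufacturing.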